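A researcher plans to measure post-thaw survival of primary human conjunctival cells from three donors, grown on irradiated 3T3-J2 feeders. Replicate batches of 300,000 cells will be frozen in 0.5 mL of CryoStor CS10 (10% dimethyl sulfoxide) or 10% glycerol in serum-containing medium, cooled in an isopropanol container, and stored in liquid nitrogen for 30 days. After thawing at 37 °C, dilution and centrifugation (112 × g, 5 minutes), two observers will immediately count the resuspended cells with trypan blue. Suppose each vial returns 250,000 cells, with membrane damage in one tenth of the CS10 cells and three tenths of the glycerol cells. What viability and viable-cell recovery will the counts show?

Trypan blue reports membrane leakage at the moment of counting, so the issue is whether anything separates that signal from the stated damage. Serum can bind the dye, glycerol leaves cells slowly and can cause swelling on dilution, and a gentle spin can lose damaged cells preferentially. However, washing removes most of the freezing medium, and the stated yield and damage already describe the recovered cells. Staining would have to miss two thirds of the damaged glycerol cells to make them look 90% viable, which is implausible in an ordinary prompt count.

Irradiated feeders also exclude dye despite being unable to divide. They are normally detached before the epithelial harvest, and modest carryover shared by both arms would not account for a twenty-point gap.

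Dimethyl sulfoxide could leave intact cells that later die or divide poorly. With controlled cooling and prompt dilution, there is no particular reason to expect a penalty large enough to reverse its advantage. In any case, later growth cannot alter an immediate count. A claim about preserved stem cells would need a separate colony-forming assay.

The counts should show about 90% viability for CS10 and 70% for glycerol, corresponding to 225,000 and 175,000 viable cells per vial. Relative to the 300,000 cells frozen, viable-cell recovery is 75% and about 58%, respectively, with total cell recovery of about 83% in both.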